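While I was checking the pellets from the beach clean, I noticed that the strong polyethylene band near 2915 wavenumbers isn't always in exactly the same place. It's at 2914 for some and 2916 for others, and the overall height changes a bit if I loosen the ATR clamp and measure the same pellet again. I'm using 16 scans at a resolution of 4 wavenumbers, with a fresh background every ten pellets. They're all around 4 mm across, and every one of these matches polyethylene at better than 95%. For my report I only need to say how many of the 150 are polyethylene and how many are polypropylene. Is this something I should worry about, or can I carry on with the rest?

Carry on, as both effects are normal. A shift of 1 wavenumber either way is insignificant at your resolution, and the height changes because clamp pressure alters contact with the crystal. Your settings are fine for this job.

Both polymers absorb near 2915, so use the other bands if a match is ever doubtful:

- Polyethylene has a strong partner near 2848 and a band or doublet around 720 to 730.
- Polypropylene has strong bands near 2950 and 1376.

Clamp firmly and wipe the crystal between pellets. If a weathered one matches poorly, slice off a sliver and measure the fresh face, and record anything that fits neither polymer as "other" so that your total still comes to 150.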